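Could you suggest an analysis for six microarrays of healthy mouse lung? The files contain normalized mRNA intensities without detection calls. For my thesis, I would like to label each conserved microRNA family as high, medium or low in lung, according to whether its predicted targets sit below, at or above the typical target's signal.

Each intensity reflects a gene's transcription, its message's stability and its probe's behaviour, with microRNA repression as just one contribution. In mouse tissues other than heart, lowered target sets still point to more abundant microRNAs on average. However, mouse microRNAs with raised sets are no rarer, as far as can be detected, than those with ordinary sets. Your "low" and "medium" labels would therefore claim a difference the arrays can't support, although the two groups haven't been shown to be equal either.

Build a single candidate list instead.

1. Keep genes above the median signal.
2. Assign TargetScan conserved targets to families sharing a seed, retaining families with over 50 expressed targets.
3. Against all expressed predicted targets, test for lower log expression with one-sided Wilcoxon rank sum and Welch tests, passing families at p < 0.1.
4. Divide each family's count of targets below the background median by its count above, and pass a similar number of top-ranked families.

List families that pass at least twice, leave the rest unclassified, and assay directly any microRNA your thesis depends on.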